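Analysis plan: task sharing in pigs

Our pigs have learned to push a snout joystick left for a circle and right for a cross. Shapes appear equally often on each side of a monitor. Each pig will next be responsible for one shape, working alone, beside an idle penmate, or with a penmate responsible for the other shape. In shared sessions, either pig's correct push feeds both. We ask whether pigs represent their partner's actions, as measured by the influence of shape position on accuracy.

Before calculating contrasts, we will tabulate absolute accuracy and push rates for assigned and unassigned shapes, by pig and condition. A pig that pushes regardless of shape gets half of both compatible and incompatible trials right. That forced null could create a significant interaction with no social cause.

Pigs that do not withhold selectively will receive this training:

1. Shapes will appear centrally, first in forced-correct trials and then with errors possible. Correct pushes and correct withholding will both earn food.
2. The withholding period will grow from one second to the full window, increasing after two consecutive 40-trial blocks at 80% correct.
3. Every session will require eight correct refresher trials out of ten.

All conditions will follow training, with selectivity rechecked during testing. Solo sessions will run with and without withholding rewards in counterbalanced order. A binomial mixed model will estimate the compatibility-by-condition interaction.

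A solo effect will show that partners are unnecessary. An exclusively joint effect will require a matched nonsocial control. Because evidence on retraining is sparse and inconsistent, we will test for either outcome.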